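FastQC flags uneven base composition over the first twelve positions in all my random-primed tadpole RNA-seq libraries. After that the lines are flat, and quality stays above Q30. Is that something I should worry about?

No, that's the normal signature of random-primed RNA-seq. Random hexamers don't prime equally well everywhere, so reads tend to start at certain sequences, which skews the composition of the first twelve or so bases. FastQC expects an even composition throughout and flags almost all libraries made this way. Flat lines afterwards and quality above Q30 are just what you want.

Leave those bases on. They're overwhelmingly real transcript sequence, and cropping them only tidies the plot without changing which fragments were captured. A bias shared by all your libraries largely cancels in differential expression, and if you quantify with Salmon, adding --seqBias models it directly. I'd add --gcBias as well for paired reads.

Trim adapters with fastp or Cutadapt if the adapter plot shows any, then carry on to mapping or assembly. FastQC may also complain about duplication, which is expected from highly expressed genes. Mapping rate, ribosomal RNA fraction and whether replicates group together in a PCA will tell you much more about these libraries.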